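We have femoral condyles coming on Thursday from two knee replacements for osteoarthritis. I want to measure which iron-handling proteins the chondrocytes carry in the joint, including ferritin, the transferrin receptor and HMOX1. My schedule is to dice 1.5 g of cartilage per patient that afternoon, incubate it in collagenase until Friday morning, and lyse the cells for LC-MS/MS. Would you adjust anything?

Yes, add a fixation on Thursday, ahead of the enzyme. Live chondrocytes change their protein expression overnight in collagenase, and by Friday your HMOX1 would be roughly a hundred times that of cells fixed first.

Give the diced cartilage 2 hours in 0.1% paraformaldehyde at 4°C, rinse with PBS, then digest. Lyse the washed cells in 5% SDS buffer. You will still recover cells and quantify about 7,000 proteins. Those levels only approximate the joint's, so save an undigested piece from each condyle and confirm your three proteins there.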